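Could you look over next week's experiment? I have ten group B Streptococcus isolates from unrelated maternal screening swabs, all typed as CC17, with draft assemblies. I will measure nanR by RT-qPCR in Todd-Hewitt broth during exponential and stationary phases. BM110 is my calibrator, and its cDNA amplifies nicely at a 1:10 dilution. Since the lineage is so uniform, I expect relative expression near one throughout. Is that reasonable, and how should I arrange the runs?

Your calibrator, BM110, lacks a restriction-modification system that about nine in ten CC17 isolates carry. That system, SagCOH1II, destroys incoming DNA and methylates a site just upstream of nanR, raising transcription. Without it, BM110 transforms roughly a thousand times better and expresses nanR like a deletion mutant. Expect most of your isolates to exceed it in both phases, however similar their core genomes are.

1. Compare restriction-modification genes in BM110 and your assemblies, requiring intact coding sequences. Resolve doubtful calls by PCR.
2. Confirm activity by digesting genomic DNA with an enzyme blocked by this methylation. Carrier DNA should resist, while BM110 DNA should be cut.
3. Check that each isolate retains the recognition motif upstream of nanR. Methylation-aware sequencing can confirm that it is modified.
4. Write down your predictions. Before screening, n × p gives 10 × 0.9, or about nine carriers. Afterward, predict high expression for each carrier and expression near BM110 for each noncarrier.
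5. Run a cDNA dilution series on one carrier and BM110 in each phase before adopting 1:10. Knowing the direction does not tell you the size. At full efficiency, an F-fold increase lowers Cq by log2(F) cycles, so choose a dilution that keeps both in the linear range.
6. Put both controls on every plate and normalize to validated reference genes. Compare by carrier status within each phase, counting isolates as the replicates. If a noncarrier sits far from BM110, look for another cause.

You can keep BM110 as the calibrator, provided that you describe it as a noncarrier and do not present its level as normal for CC17. Evidence from naturally negative CC17 isolates is thin, so check any you find against it. Also, do not extend this prediction to other targets, since very few genes respond to the system in rich broth.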